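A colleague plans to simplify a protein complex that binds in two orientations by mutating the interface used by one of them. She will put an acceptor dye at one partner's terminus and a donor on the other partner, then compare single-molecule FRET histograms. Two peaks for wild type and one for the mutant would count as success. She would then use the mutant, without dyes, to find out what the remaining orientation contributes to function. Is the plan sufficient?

The plan needs one more experiment, because it validates a labeled protein and then uses an unlabeled one.

That step fails for the Ruminococcus champanellensis XMod-dockerin–cohesin complex. With a C-terminal DBCO-Alexa Fluor 647 label, the dockerin mutant R191A/L195E meets her criterion exactly: its targeted peak disappears, and wild type keeps both. In pulling without dye, however, the targeted orientation is still the mutant's majority, only modestly below its share in wild type. The label selectively disfavors that orientation in the mutant. How far this extends to other dyes and complexes is unsettled, but neither a terminal site nor two wild-type peaks can clear her label.

She should add the following steps.

1. Select a readout that distinguishes the orientations without fluorescence, and confirm that it finds the targeted one in unlabeled wild type. Otherwise, its absence from the mutant means nothing.
2. For a similar dockerin complex, begin with atomic force microscopy at 400 nm/s, using site-specific tethers and retaining traces that show a ddFLN4 marker unfolding on each partner. In the R. champanellensis pair, high-force ruptures and low-force ruptures after XMod unfolding both belong to the targeted orientation, mode A. Her own complex's signatures will need assigning.
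3. Bring the buffer and binding time as close as possible to those of her functional experiments, since a brief contact may not sample the solution population.
4. Measure the mutant itself in that assay, once labeled and once unlabeled. This step matters most, and wild type cannot stand in for it.
5. Calculate the targeted orientation's share of accepted events in each sample. Any share remaining without dye reveals an incomplete block, and a difference between the samples measures the label's effect.

She should proceed with the mutant as a knockout if the orientation is absent without dye, and redesign the interface if it persists.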